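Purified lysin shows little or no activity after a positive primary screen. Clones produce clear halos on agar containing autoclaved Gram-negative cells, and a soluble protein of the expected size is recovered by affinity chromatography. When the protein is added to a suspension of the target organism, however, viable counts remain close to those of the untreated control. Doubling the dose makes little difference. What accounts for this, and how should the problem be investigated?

The most likely explanation is that the lysin is active but cannot cross the outer membrane. Autoclaving disrupts that barrier, so halos demonstrate wall digestion without predicting killing, and extra enzyme does little if none reaches the wall. Unsuitable assay conditions and inactivation during purification are the next possibilities.

1. Spot the purified protein on the original screening agar, alongside positive clone lysate, empty-vector lysate and buffer. Clearing by the purified protein confirms that activity survived, while clearing by the empty-vector lysate makes the screen suspect.
2. In parallel, treat washed log-phase cells at about 10^6 CFU/mL with 1 to 5 µM lysin in 20 mM HEPES at pH 7.4, with and without 0.5 mM EDTA. Include buffer and EDTA controls, and plate after one hour. Substantially greater killing by the combination confirms an access problem. Enterobacteria often respond less to EDTA than pseudomonads do, so a negative result does not exclude it.
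3. If the protein clears agar but still fails to kill, follow turbidity loss in target cells stripped with chloroform-saturated buffer. Compare pH 5 to 9 and 0 to 150 mM NaCl, then repeat the killing assay under the best conditions. Check EDTA here too, since it can inhibit metal-dependent lysins.
4. If only the crude lysate works, prepare fresh protein and remove the eluent promptly. Try 10 to 100 µM zinc for a predicted metalloenzyme or 1 mM DTT for a cysteine-dependent one, and then consider moving or cleaving the tag.

Where access is the limit, citric or malic acid is an alternative to EDTA, tested against a pH-matched control. If the enzyme must work alone, screen several cationic or amphipathic peptide fusions at both termini, using live cells so that the screen selects for killing. A fusion can look inactive in one salt-free buffer yet kill in another, so before rejecting any, compare 20 mM Tris and HEPES, each at pH 7.4 and 8.0, over 1 to 12 hours with matched controls. Confirm any hit under the conditions of intended use.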